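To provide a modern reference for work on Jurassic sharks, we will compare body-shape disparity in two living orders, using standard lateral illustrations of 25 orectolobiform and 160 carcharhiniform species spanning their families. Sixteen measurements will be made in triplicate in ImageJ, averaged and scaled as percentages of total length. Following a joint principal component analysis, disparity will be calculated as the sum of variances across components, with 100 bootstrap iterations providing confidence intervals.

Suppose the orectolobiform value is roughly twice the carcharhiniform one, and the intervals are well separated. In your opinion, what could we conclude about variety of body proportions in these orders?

The sample sizes differ more than sixfold, which would matter for a range or morphospace volume, because those grow as species are added. Sum of variances instead reflects average squared distance from the group mean, so sampling only 25 species reduces precision without inflating the estimate. The bootstrap intervals already reflect that imprecision, and they remain well separated. Both samples also span their families and cover roughly half of the living species.

You can conclude that orectolobiforms are more varied in lateral body proportions than carcharhiniforms, despite having far fewer species. Twice the variance means that a typical species lies roughly 1.4 times as far from its order's average shape.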